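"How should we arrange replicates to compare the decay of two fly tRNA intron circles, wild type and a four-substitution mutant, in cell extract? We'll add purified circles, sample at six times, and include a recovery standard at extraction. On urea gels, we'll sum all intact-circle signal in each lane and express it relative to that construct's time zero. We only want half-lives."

"Uneven RNA recovery is the common concern, and your standard corrects for it. You are also comparing closed molecules of different sequence, whose mobility may reflect more than length. Substitutions can slow these circles, and doublets can appear, with no junction change, probably through conformation or modification. That misleads anyone who infers cleavage sites from band position without sequencing.

"Your answer, however, comes from how quickly each circle's total signal falls from its own starting value. A band that sits higher or divides in two gives the same sum. Run three independent extract preparations, testing both circles in each. Keep each time course on one gel, fit its decay, and compare half-lives paired by extract."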